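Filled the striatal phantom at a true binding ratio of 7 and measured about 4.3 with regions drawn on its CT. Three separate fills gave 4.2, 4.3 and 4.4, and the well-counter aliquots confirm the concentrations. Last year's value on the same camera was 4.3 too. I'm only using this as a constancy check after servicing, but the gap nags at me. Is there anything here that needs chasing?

No, nothing needs chasing. Your three fills agree to within about 2% of their mean, the aliquots confirm the concentrations, and the result matches last year's. On this measure, the camera is performing as it did before servicing.

The gap is mostly the partial volume effect. SPECT resolution is around 10 mm, similar to the width of the striatal compartments, so counts spill outside regions drawn on the CT boundaries, however accurately you draw them. Scatter and septal penetration reduce the contrast further. Recovering 4.3 from 7, or about 61%, is ordinary for this kind of measurement.

Log it as a pass against a baseline of 4.3, noting the radius, collimators, energy window, reconstruction settings and regions so that the next check is comparable. If you don't already have a local tolerance, about 10% either way (roughly 3.9 to 4.7) is a reasonable action level given your repeatability. Once the routine post-service checks have passed, you can carry on scanning.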